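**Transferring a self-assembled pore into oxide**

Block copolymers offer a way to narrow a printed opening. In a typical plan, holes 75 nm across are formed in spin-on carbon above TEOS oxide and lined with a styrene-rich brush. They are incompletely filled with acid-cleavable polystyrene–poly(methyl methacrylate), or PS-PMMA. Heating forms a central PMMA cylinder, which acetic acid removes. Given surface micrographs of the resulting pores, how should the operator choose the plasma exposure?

The exposure must come from a side view. In this system the pore ends on a polymer plug tens of nanometers thick, which surface micrographs cannot reveal.

Measure it in transmission electron microscopy cross-sections, then calculate:

Directional oxygen etch time = plug thickness ÷ in-hole etch rate + overetch time.

Check that the remaining mask can withstand the oxide transfer.

Differing wall and floor wetting probably creates the plug, though this is unproven. Where a floor tests as PMMA-wetting, try a neutral or PS-wetting replacement and section again. Keep the calculated etch until sections show the plug is gone.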